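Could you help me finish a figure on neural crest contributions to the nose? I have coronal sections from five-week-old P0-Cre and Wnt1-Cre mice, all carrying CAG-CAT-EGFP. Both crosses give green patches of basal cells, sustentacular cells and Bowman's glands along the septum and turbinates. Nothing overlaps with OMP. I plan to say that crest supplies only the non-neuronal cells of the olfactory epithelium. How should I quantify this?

A cell turns green only if its reporter has recombined and is still detectably expressed. Your crosses share a reporter, so they can agree while missing the same cells. CAG-CAT-EGFP can leave postnatal receptor neurons blank with either driver, whereas P0-Cre with ROSA26-lacZ labels a subset. Green basal cells beneath uniformly blank neurons are a warning, since those progenitors should produce neurons.

1. Cross P0-Cre to ROSA26-lacZ now. This matters most, because it changes both locus and promoter. Score neurons in these mice and keep your GFP material for comparison.
2. Cross both reporters to a germline Cre. At five weeks, divide labelled marker-positive cells by all marker-positive cells for each type. Wherever the result is well below 100%, a negative is uninformative.
3. Confirm recombination with a Cre known to act at your drivers' embryonic stage. The germline cross cannot establish this, and it becomes especially important if you add a late or inducible driver.
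4. Detect both reporters with antibodies, setting thresholds on identically processed Cre-negative sections. Tyramide-amplified anti-β-galactosidase works alongside OMP staining.
5. Sample from front to back, since large blank stretches separate the patches. Give fractions by mouse, cell type and reporter.
6. If the reporters disagree, sort unlabelled neurons for genomic PCR. A recombined allele means expression or detection failed. An unrecombined one does not prove Cre was absent.
7. Before calling positives crest-derived, put Wnt1-Cre on the validated reporter, look for local Cre expression and ideally trace without Cre. Do not use P0-Cre to judge ensheathing cells, which express P0 themselves.

Other laboratories have had mixed results, and the discrepancy is qualitative and rests on one driver. Promoter silencing is unproven, and staining sensitivity or recombination efficiency could also explain it. Let these controls show what holds in your mice before you write “only”.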